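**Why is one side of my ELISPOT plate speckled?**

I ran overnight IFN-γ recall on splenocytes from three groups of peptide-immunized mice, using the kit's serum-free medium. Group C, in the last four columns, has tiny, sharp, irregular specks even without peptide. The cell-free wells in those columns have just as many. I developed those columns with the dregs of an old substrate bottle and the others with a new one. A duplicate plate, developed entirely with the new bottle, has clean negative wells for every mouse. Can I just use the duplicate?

Yes, provided its positive controls worked. This looks like ordinary substrate precipitate.

There is a biological reason why a single group can have high background in kit medium. An immunogen sometimes primes cells that respond to something in the formulation, and they then secrete IFN-γ without peptide. When that is a possibility, you test each animal's cells side by side in the kit medium and in base RPMI with no serum or other added protein.

However, your specks are equally common in wells that contain no cells, so secretion cannot account for them. Group C's cells were also quiet in the same medium on the duplicate plate. You have no need to change media or retest the animals' cells.

Exclude the speckled plate and record the reason. Do not try to rescue it by subtraction, since debris settles unevenly. On the duplicate, calculate each mouse's response as its mean count with matching peptide minus its mean count without peptide. Discard the old bottle, and filter substrate in future if the supplier recommends it.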